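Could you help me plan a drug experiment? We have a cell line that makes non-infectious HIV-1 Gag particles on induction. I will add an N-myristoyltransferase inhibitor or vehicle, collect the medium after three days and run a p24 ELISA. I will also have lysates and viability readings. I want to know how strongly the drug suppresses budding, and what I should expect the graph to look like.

A quick ELISA could tell you that the drug stimulates budding when it has actually blocked it. The assay counts soluble antigen along with particles, and unassembled Gag can apparently still leave cells. In macrophage-like cells, total p24 can roughly triple while particles become undetectable. That size rests on one engineered line, so measure both quantities in yours.

1. Choose a dose that lowers clickable myristate incorporation without lowering viability, because dying cells also release Gag.
2. Clear the medium at 3,000 g for 10 minutes and save an aliquot for ELISA.
3. Spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C.
4. Blot equal proportions of each pellet for Gag, and blot the lysates.
5. Divide treated by matched vehicle for total, pelleted and cellular Gag.

The pellet ratio answers your budding question. Expect it to fall even if the ELISA climbs, and label the ELISA graph "total supernatant p24". If cellular Gag holds steady, that pattern points to blocked assembly with soluble release.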